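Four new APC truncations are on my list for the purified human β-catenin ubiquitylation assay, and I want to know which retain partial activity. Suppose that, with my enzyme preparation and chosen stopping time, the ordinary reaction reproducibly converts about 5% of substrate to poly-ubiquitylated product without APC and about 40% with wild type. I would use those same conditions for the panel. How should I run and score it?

Run all four under the existing conditions, with both references on every gel: that is my main instruction to myself. An eightfold separation leaves ample room to see intermediate activity.

Partly active truncations get mistaken for inactive ones when the APC-free reaction comes close to wild type, as can happen in this complex with fully active kinases. In that case I would titrate a GSK3 inhibitor and use a partial dose throughout. With references at 5% and 40%, I would already have the range that treatment is meant to provide.

I'll use equal molar amounts of APC, keep the stopping time fixed and include a negative control without the AXIN1-kinase complex. For each lane, f will be poly-ubiquitylated β-catenin divided by total β-catenin. Retained stimulation is then (f for the variant − f without APC)/(f for wild type − f without APC).

Across independent repeats, I'll call values clearly between zero and one partial, and report those indistinguishable from zero as having no detectable stimulation. I'll proceed without inhibitor.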